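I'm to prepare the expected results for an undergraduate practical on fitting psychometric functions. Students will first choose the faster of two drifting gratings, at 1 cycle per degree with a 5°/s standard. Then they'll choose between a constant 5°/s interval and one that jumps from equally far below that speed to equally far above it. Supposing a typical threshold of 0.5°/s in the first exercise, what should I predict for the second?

I notice that the reference sits in the middle of the change. With that arrangement, the options are never further apart than half the change, so quoting all of it makes unchanged senses look blunter.

A student comparing final speeds should need the jump to finish at 5.5°/s, and thus to start at 4.5. That's a jump of 1°/s. A student comparing the change within each interval gets twice the signal from four estimates instead of two. With equal, independent Gaussian noise, she needs a jump of about 0.71°/s. I can't say which they'll do, but either way the class could decide that they are 1.4 to 2 times worse at seeing change, and worse still if they divide by the starting speed.

I'll therefore state the prediction as a difference between intervals: with equal sensitivity, the end speed should exceed the standard by about 0.35 to 0.5°/s. The handout will tell students to read both curves at the same accuracy and calculate (end speed − 5)/5, expecting roughly 0.07 to 0.10 beside their ordinary 0.10.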